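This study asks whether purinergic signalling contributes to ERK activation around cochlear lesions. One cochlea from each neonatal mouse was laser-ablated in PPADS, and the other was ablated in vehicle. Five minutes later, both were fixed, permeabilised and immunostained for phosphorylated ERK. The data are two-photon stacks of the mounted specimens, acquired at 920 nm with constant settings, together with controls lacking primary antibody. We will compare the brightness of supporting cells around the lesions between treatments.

Living cochlear epithelium can brighten after damage without any indicator, probably through cell shrinkage, and PPADS reduces this minute-long signal. Live calcium recordings therefore need identically ablated indicator-negative controls. Our specimens were fixed before imaging and cannot produce that transient, so standard immunofluorescence analysis applies. Blind to treatment, we will measure mean intensity in equal-sized rings around the lesions, excluding the burnt core. We will subtract the corresponding no-primary background and report the mean within-mouse difference between PPADS and vehicle, with its 95% confidence interval.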